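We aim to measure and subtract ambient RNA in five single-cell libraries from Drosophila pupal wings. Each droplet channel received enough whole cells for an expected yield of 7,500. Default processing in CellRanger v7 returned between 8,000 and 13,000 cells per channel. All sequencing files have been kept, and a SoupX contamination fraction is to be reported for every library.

A fraction computed from these calls could be several times too high, because the excess may be empty droplets containing only ambient RNA. We will therefore inspect each log-UMI histogram beforehand. Where excess calls accompany a second, lower peak, we will repeat counting with `--force-cells=9000`, raising that number if none of the peak remains visible. The valley in each library will define its UMI threshold. Barcodes under it will be discarded unless they cluster with distinctive markers. Only then will we recluster and run SoupX against all raw droplets, confirming that nearby caps give similar fractions.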